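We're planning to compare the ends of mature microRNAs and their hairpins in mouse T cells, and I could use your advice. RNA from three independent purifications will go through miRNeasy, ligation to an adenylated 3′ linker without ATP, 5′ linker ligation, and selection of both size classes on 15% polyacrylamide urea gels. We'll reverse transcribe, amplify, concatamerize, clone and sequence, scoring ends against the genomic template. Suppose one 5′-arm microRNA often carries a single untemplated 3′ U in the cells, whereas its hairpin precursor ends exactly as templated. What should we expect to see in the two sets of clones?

Let's draw the hairpin and mark the ends. The 5′-arm microRNA shares its 5′ end with the precursor, but its 3′ end lies inside the hairpin, near the loop, and only appears when Dicer cuts. The precursor's own 3′ end is on the opposite arm. A U added to the mature strand after dicing therefore has no reason to appear in the hairpin clones.

Could our cloning create or erase that U? The adenylated linker joins directly to the RNA's 3′ hydroxyl, and omitting ATP suppresses circularization and joining of cellular RNAs to each other. Once ligated, the end is internal, so any nucleotides added by reverse transcriptase or Taq fall outside the linkers. Before ligation, extraction rapidly denatures tailing enzymes and nucleases. Occasional breakage or sequencing errors won't repeatedly put one U at the same junction, so this is far too small an effect to explain or remove a frequent addition.

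Ligation bias is more real, because ligases have sequence and structure preferences, and a hairpin's recessed 5′ end is a poor substrate. That can alter the proportions and reduce our precursor yield, but it would take a very strong preference to hide a common variant of the mature RNA.

So we should see the cellular difference preserved. The mature clones should be a mixture of templated sequences and a substantial fraction with one extra U, read as T just before the 3′ linker where the genome has another base. The hairpin clones should match the genome at their ends and show no inserted U at the internal Dicer site. That pattern supports uridylation after Dicer cleavage, with the clone fraction giving an approximate measure of its frequency.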